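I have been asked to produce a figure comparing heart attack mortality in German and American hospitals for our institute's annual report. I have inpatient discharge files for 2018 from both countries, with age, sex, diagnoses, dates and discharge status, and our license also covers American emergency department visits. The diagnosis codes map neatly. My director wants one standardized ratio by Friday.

Matching codes only helps if the same patients reach both files. Where does a man who dies an hour after arrival end up? Germany normally bills him as an inpatient, while an American hospital may bill him as an outpatient. Germany would then look worse for recording him. Such patients barely affect the case count, but all of them die, so I could be missing roughly a tenth of American deaths.

I will tabulate deaths by length of stay and look for a thin American day zero. Then I will calculate D/N, in-hospital deaths within 30 days over inpatient cases.

From the emergency file I need E, deaths without admission with infarction listed first. The American rate becomes (D + E)/(N + E). I will not add patients transferred onward, who should be inpatients elsewhere, or those sent home, whose infarction was probably ruled out.

Dropping all same-day stays from both inpatient files gives me a cross-check. My director will get the conventional and aligned ratios, standardized by age and sex, with a warning that neither proves a difference in care.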